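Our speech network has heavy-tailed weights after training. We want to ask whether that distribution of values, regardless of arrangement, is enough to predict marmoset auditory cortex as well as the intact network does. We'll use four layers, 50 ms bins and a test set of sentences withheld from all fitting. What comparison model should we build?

Overfitting is the usual worry with so many features, but your withheld sentences keep it from inflating the scores.

You will be disrupting a working system, which can remove more than intended. Permuting trained weights can wipe out stimulus information, probably through saturation. That misleads when the result is taken to represent an untrained network, a job that calls for default initialization checked against a regression on the input.

Your question, however, is whether the trained values suffice in any arrangement. If rearranging them loses the stimulus, they don't, and you have your answer. So shuffle the weights within each layer, repeat for several permutations, refit the same regression each time, and compare with the intact network.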